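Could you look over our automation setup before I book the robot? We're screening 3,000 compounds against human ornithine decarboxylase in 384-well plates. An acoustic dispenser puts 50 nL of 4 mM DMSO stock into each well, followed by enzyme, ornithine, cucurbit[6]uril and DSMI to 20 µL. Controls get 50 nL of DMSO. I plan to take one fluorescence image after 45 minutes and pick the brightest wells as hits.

Add a separate detection plate before you book. Your transfer gives 0.25% DMSO, which pushes DSMI out of cucurbit[6]uril much as putrescine does. Around 0.056% halves the signal, so expect to lose about four fifths before any product forms. Hits and controls would all be dim, with little separating them.

1. Establish your solvent ceiling. Titrate DMSO from zero to 0.25% against dye alone and against the complex, with and without saturating putrescine. About 0.005% is a starting estimate that has not been widely validated.
2. Run the enzyme reactions as planned, leaving out host and dye.
3. At a fixed time, transfer 0.5 µL into 24.5 µL of reporter and image promptly. This 50-fold dilution reaches 0.005%. Dilute further if your ceiling is lower.
4. Use standards with matched ornithine and solvent to confirm that the diluted product is measurable. Adjust enzyme or time first, because extra substrate makes competitive inhibitors look weaker.
5. Run the compounds without enzyme to flag any that disturb the reporter.

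Once enzyme-free vehicle wells behave like solvent-free wells, you can pick bright reaction wells as hits.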